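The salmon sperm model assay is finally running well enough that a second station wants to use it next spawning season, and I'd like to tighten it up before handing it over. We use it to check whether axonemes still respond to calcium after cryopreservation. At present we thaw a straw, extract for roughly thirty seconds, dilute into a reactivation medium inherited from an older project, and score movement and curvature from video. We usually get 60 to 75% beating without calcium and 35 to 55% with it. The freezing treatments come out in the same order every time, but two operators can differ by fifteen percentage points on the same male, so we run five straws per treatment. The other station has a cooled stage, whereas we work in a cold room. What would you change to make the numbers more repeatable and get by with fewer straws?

Your consistent ranking says the assay is sound, so I'd concentrate on the operator difference, which extra straws won't remove. My first suspect is extraction, followed by scoring. Have both operators score the same coded videos, then each extract from the same thawed straw simultaneously. Disagreement on shared videos is scoring, and any further gap is handling.

Replace roughly thirty seconds with a timed step, using fixed sperm concentration, volumes and mixing strokes, ended by at least a twentyfold dilution. Try 15, 30, 45 and 60 seconds and choose the middle of the plateau, lowering the detergent if there isn't one. Sperm and any egg yolk in the extender soak up detergent, so keep both constant. Standardise thawing and the delay before filming too.

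For scoring, count about 200 cells per condition in preset fields, blind, with example clips defining beating, twitching and arrest. Score still, tightly curved flagella separately from still, straight ones. Calcium can arrest a working axoneme in a bend, so your lower percentage may partly be the response you want. Check by adding back excess buffered EGTA, and report the paired curvature change within each straw alongside percentage beating.

Check that the inherited medium has EGTA-buffered calcium, fresh DTT and cAMP, typically 10 to 20 µM, which salmonid axonemes generally need. Set the pH at working temperature after adding calcium, and supply both stations from one frozen batch. Match temperatures using a fine thermocouple in the chamber with the lamp on. Their cooled stage won't cool the extraction, so both sites should do that on ice, and they should watch for condensation.

Finally, freeze a large pooled reference batch, include one straw each session and send some ahead of the season. Run duplicate extractions from six of those straws to separate straw variation from assay variation. If extraction dominates, two straws in duplicate should do. If straws really differ, keep three or four.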